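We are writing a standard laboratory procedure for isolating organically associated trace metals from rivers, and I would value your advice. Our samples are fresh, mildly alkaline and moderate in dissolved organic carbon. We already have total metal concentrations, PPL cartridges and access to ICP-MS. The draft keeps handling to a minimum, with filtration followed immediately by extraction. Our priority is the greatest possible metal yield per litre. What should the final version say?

The most valuable addition is an instruction to acidify the filtrate to pH 2, verified by measurement, using trace-metal-grade HCl. Minimal handling spares the complexes but leaves most ligands too highly charged to be captured. Protonation approximately quadruples organic retention, so even after some dissociation you can expect about double the copper, quadruple the cobalt and tens of times the chromium.

Specify conditioning with methanol and 0.01 M HCl, then slow loading up to about 1 mmol carbon per gram of PPL. Follow with two cartridge volumes of 0.01 M HCl, nitrogen drying and at least 5 mL methanol per gram. Analysts should weigh the eluate, fully evaporate a subsample, and sonicate it for 10–15 minutes in 1 M nitric acid with rhodium.

Because support for those factors is narrow, validate them with blank-corrected replicates of acidified and untreated water. State that the procedure measures metal extractable by PPL at pH 2. Keep a natural-pH option for intact complexes, and for copper and nickel at salinities of about 17 or higher.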